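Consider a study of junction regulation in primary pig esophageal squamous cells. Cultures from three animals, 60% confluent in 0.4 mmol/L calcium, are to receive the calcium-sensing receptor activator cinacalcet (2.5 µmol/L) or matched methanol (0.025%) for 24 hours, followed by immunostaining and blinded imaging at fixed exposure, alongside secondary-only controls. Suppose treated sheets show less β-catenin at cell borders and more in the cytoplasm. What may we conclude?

We may conclude that, under these conditions, cinacalcet shifts β-catenin from cell borders towards the cytoplasm. This is consistent with calcium-sensing receptor activation loosening or remodelling adherens junctions.

Border β-catenin is mostly bound to the cytoplasmic tail of E-cadherin, so its loss there, together with a gain inside the cell, points to release or internalisation of junctional material. A general change in staining efficiency would move both signals the same way. The groups share their calcium level and methanol, fixed exposure and blinding make the images comparable, and the secondary-only controls define background. The three animals are the independent replicates, so the result is best expressed as a border-to-cytoplasm intensity ratio, treated against vehicle, for each pig.

Dying cells also dismantle their junctions, so could this simply be toxicity? For death to explain a pattern across the sheets, a large share of the cells would have to be dying, which would ordinarily mean rounding, shrinkage and detachment obvious in these same images. The observation here is of cells still in sheets, with borders that can be scored. Moreover, 2.5 µmol/L is within the usual range for activating the receptor in culture, whereas nonspecific killing generally becomes a concern at roughly 10 µmol/L and above. Cell death is therefore an unlikely explanation, and the finding can be reported as cinacalcet-induced redistribution of β-catenin away from junctions.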